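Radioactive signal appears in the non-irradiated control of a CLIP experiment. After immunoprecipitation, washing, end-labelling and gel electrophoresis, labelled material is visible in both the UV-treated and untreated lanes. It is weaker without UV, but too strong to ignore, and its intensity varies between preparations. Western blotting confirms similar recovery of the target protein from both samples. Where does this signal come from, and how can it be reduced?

The likeliest source is RNA that survives the washes without being crosslinked, either held by the target or stuck to the beads. Polynucleotide kinase labels it just as readily, and small differences in washing explain the variability. Equal protein recovery does not exclude this. The other main possibility is direct labelling of a protein by a co-purifying kinase.

The pattern helps distinguish them. A smear that changes with RNase dose is RNA, whereas a sharp band unaffected by RNase suggests protein phosphorylation. For a quick test, split the non-irradiated beads into standard labelling, labelling without polynucleotide kinase, and labelling followed by heavy RNase treatment. Run an IgG or knockout sample alongside to see whether the signal depends on the target.

For RNA carryover, wash at least twice in 1 M NaCl with 1% NP-40, 0.5% deoxycholate and 0.1% SDS, for a few minutes each with rotation, and change tubes before labelling. Treat the lysate with DNase, clear it thoroughly and keep the ratio of RNase to lysate constant. Run a neutral Bis-Tris gel and transfer to nitrocellulose, which retains protein-RNA complexes while most free RNA passes through. If you are currently exposing the gel itself, this may be the biggest improvement.

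If signal appears without polynucleotide kinase, harsher washes should help remove the contaminating kinase. You can also avoid the problem by ligating a prelabelled or fluorescent 3′ adapter, so the beads never see radioactive ATP. Washing thoroughly after labelling will reduce any general haze from free isotope.

If the background survives, denature the lysate in 1% SDS and dilute tenfold before immunoprecipitation, provided the antibody still binds, or use two successive purifications with denaturation between them. A few proteins form SDS-resistant or covalent RNA complexes without UV, which is worth considering if yours is an RNA-modifying enzyme.

Proceed to libraries once the UV lane shows an RNase-sensitive smear above the target and the matching control region is nearly blank.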